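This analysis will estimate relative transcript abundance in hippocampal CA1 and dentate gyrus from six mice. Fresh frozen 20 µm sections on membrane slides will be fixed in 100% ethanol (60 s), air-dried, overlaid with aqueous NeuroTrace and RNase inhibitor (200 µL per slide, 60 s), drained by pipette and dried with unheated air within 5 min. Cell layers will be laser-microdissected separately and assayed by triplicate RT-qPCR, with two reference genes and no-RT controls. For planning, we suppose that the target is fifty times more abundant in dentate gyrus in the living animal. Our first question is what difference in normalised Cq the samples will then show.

Each PCR cycle roughly doubles the product, so an abundance ratio appears as its base-two logarithm in Cq. Ethanol fixes by precipitation, leaving long transcripts largely trapped among coagulated proteins, and microdissection then samples each layer where it lies.

Some RNA could escape into the aqueous stain and settle elsewhere. To erase even one cycle of the difference, CA1 would have to acquire target equal to about 2% of the dentate concentration. However, the overlay lasts only a minute, and anything released from the dentate layer, roughly 0.01 µL of tissue per section, enters 200 µL of liquid that is mostly removed before prompt drying. Redeposition on CA1 should fall well short of that level.

We therefore expect the normalised Cq to be about 5.6 cycles lower in dentate gyrus than in CA1, assuming near-complete amplification efficiency and stable reference genes. With clean no-RT controls, we will calculate this difference within each mouse, report the mean and confidence interval across all six, and read it as the regional difference in abundance.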